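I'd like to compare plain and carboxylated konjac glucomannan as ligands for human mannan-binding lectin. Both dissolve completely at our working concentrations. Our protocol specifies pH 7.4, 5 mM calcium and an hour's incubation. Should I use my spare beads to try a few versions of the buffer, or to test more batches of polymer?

Solubility is the usual fear with glucomannans, but yours dissolve fully.

I'd look instead at the single recipe being applied to unlike materials, because it may lie much further from one's best conditions. Some eggplant varieties seem unable to make embryos from pollen on the standard medium, yet do so on another, though nobody knows which ingredient matters. Your charged polymer could be similarly undersold by its calcium supply, and further batches would repeat the error.

Vary the buffer first. For carboxylated yeast mannan, 5 mM calcium can understate binding to this lectin despite dwarfing the carboxylate concentration, and 30 mM upward restores some, though not all. Glucomannan may or may not follow suit. Titrate both forms at 5, 30 and 100 mM, with matching washes, detection buffers and blanks. If the gap narrows, compare batches where it levels off.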